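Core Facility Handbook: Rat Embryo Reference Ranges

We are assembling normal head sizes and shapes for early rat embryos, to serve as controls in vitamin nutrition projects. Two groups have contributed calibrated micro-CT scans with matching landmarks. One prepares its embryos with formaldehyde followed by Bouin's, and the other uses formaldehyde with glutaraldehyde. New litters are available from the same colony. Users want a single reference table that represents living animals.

Do not merge the raw files. Judging from mouse embryos, Bouin's may take away roughly a quarter of linear head size, while the glutaraldehyde mixtures take several percent. A blanket 15% adjustment would leave one set too small and make the other too large. Reports vary between laboratories and may not transfer to rats, so establish the values here.

1. **Assign littermates to both contributors' exact protocols, and count tail somites.** Family and developmental differences could otherwise pass for chemical effects.
2. **Photograph each embryo under liquid at dissection, after fixing, and after scanning.** Keep its position constant so that it serves as its own control.
3. **Obtain a factor, f, for each protocol and step.** Using matching landmarks, divide that step's mean centroid size by the mean at dissection. Scanner calibration cannot supply f, because the specimen really is smaller.
4. **Divide every archived size by its protocol's final f.** This makes the largest difference to the table. For scale, the provisional Bouin's factor for day 10.5 mice is 0.735, which raises sizes by about 36%. Do not take a cube root, as these are linear quantities.
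5. **Assess shape independently.** After superimposition and regression on somite count, calculate the Procrustes distance between each embryo's fresh and processed landmarks. A head can keep its size yet deform when scanned in air, particularly with only 1% glutaraldehyde. Keep the shape references separate if the protocols distort differently, because scaling will not reconcile them.
6. **Repeat positioning and measurement for about ten embryos on other days.** This shows whether the apparent effects exceed handling noise. Watch for fixed specimens settling at a new angle.
7. **List rounded estimates beside the original values and factors.** Users can then revise them. State that factors from photographs assume similar contraction in depth and should not be carried over to ossified skulls.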